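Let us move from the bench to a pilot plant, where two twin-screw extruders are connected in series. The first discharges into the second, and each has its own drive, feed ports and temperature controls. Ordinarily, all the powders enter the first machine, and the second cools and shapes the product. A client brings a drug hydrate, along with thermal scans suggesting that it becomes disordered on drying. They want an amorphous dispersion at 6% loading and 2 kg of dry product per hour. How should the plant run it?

The drug belongs in the second machine. Follow a particle through the usual route and you can see why. It warms, loses water and becomes disordered, but the polymer around it has yet to soften. By the time there is a melt, the particle may be crystalline again. We want it to lose its water while it is being kneaded into fluid polymer.

First, use calorimetry on the delivered lot to locate dehydration and the later recrystallization exotherm. A hydrate that goes straight to a crystalline anhydrate offers no disorder to capture.

Second, give the upstream machine only polymer and plasticizer, with two kneading blocks and enough heat to melt them thoroughly.

Third, cool that melt before it reaches the drug. From the addition port to the die, stay warm enough for dehydration and below recrystallization. Take a reading in the melt, since it may exceed the barrel setting by 5–10 °C, and larger machines are harder to cool. Guided by rheology and torque, plasticize to around 1,000–10,000 Pa·s at that temperature.

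Fourth, meter the hydrate separately, protecting it from drying so that no anhydrous seeds form. Multiply dry output by drug fraction and divide by one minus the water fraction. If it holds 10% water, we need 2 × 0.06 / 0.90, or about 0.133 kg per hour.

Fifth, knead at once. Put a 90° block directly after the port, with long-pitch conveying elements beyond it. About a minute from port to die is a starting point, though screw speed needs working out on this line.

Finally, make an otherwise identical anhydrous batch and look at both between crossed polarizers. Respond to leftover crystals with earlier or stronger mixing, or less drug, before trying heat.

We are extending a method established for just one drug and carrier at small scale. The client will need that comparison, along with moisture, dissolution and stability testing.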